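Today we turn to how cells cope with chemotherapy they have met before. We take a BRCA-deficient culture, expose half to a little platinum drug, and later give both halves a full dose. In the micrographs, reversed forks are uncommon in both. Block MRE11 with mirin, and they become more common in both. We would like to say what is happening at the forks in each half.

Those matching rescues can hide different mechanisms. One culture may reverse its forks and lose them. The other may reprime through PRIMPOL and hardly reverse at all. Mirin touches both routes, since it protects regressed arms but also reduces detectable gaps, perhaps sending forks toward reversal.

So ask about loss directly. Pulse IdU for 20 minutes, then CldU with drug for 60, and measure IdU in two-color fibers. The full dose alone should cost about 30% of the length, and mirin should prevent that. Does the pre-exposed half shorten too? If so, and mirin rescues it, degradation stands.

Next, ask about formation where forks are safe. Repeat both schedules in matched BRCA-proficient cells with no mirin, and replicate well, because the change will be modest. Score internal gaps throughout. Less reversal here, with more gaps and intact tracts in the pre-exposed mutants, points to suppressed formation. Removing PRIMPOL should then bring their degradation back.

Do run that check, because redirection is a proposal drawn from few cell lines, and fibers cannot see slight resection.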